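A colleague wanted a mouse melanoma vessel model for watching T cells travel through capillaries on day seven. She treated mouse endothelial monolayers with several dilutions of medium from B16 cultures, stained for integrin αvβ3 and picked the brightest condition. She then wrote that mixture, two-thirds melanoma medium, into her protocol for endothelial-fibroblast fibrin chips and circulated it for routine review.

The staining shows that the cells respond, but a monolayer has no lumens to lose. In a self-assembled network, half or more tumour medium can boost the marker while distorting the vessels too much to carry flow consistently. At two-thirds, the culture may also pull off the chamber walls. The T cells need a continuous route, so the dose must be chosen in chips.

She should begin at one-third, added from 48 hours, and include lower fractions and a matched medium that has never contacted cells. That starting point comes from limited, qualitative experience with colorectal cancer medium and needs checking in mouse cultures.

Her default should be to stop VEGF and FGF supplements in every group after 24 hours, because the one-third recommendation assumes this. She should also run treated and untreated chips that keep both factors, as ordinary networks can perfuse that way. On day seven, she should load 70 kDa dextran and adopt a condition that changes vessel shape while reliably letting dye through.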